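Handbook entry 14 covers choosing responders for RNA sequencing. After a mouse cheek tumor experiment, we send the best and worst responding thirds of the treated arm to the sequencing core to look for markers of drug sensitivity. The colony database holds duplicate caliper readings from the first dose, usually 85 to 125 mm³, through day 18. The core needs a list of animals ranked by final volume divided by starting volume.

1. Do not rank on those ratios. A cheek reading around 100 mm³ can be almost entirely normal tissue, even when duplicates agree. An apparent responder may have had little tumor to begin with, so its expression profile could reflect poor engraftment.
2. Retrieve CT scans from the first dose and day 18. Align each head with its mirror image and sum the excess tissue on the implanted side, because tumor and muscle look alike on CT. The other cheek must be healthy.
3. Divide imaged volumes only, using baselines well above the variation between repositioned scans. Uncertain denominators scramble rankings.
4. If baseline scans are missing, abandon the ratio. Compare late absolute volumes and label samples as large or small tumors, since individual response is unknown. No conversion factor recovers the baseline.
5. For the next cohort, image before allocation or randomize on a fixed day, so small caliper readings decide nothing.
6. Measure tumor-free cheeks blind by both methods to learn our detection floors. Supporting evidence is limited, and the fixed-day alternative is untested.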